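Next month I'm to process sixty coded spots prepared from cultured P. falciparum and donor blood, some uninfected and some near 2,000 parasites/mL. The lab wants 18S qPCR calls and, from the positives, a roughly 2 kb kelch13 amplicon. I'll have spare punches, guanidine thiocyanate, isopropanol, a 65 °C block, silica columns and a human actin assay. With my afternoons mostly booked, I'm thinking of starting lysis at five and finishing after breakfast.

That timetable has to change. At this density, a night at 65 °C in this buffer leaves parasite 18S undetectable after purification. Actin actually improves, so I would confidently label infected spots as uninfected.

I'll book mornings and lyse the 18S punches for one hour. Separate punches for kelch13 get two hours, since that long target amplifies better with the extra hour. Both go straight onto silica, and anything I can't finish that day stays dry.

The buffer will be 3 M guanidine thiocyanate with 16.7% isopropanol by volume. I need to pipette the alcohol carefully, as 10% sharply weakens the parasite signal and barely moves actin.

Evaporation of isopropanol might explain the overnight loss by weakening binding to silica, but that's unproven, and short lysis works either way. The evidence covers just one cultured strain, and I can't say at what hour loss begins, so I won't stretch the times.

Each batch will carry a blank and a low-density positive spot. If that positive fails, I'll troubleshoot and re-extract the negatives, however good their actin looks.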